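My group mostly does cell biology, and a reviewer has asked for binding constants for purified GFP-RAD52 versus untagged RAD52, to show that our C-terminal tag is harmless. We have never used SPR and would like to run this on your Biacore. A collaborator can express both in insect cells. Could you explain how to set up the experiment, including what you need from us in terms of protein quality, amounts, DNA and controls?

I would immobilise biotinylated ssDNA on a streptavidin chip and compare both proteins on the same surface.

- Please supply about 200 µg of each at 0.5 mg/mL or more, identically purified with a final gel filtration. They should be over 95% pure, with no clipped GFP or nucleic acid.
- Preps can mix open rings with weaker-binding closed ones, skewing KDs. Not every lab sees both, so have your collaborator check by high-resolution cation exchange and EM. If mixed, report the proportions and compare matching forms.
- Order an HPLC-purified, 5′-biotinylated 40 to 50-mer, which we would capture sparsely (10 to 30 RU).
- We would inject roughly 1 to 200 nM at 50 µL/min in HEPES-buffered saline with 0.05% Tween 20, regenerating with 1 to 2 M NaCl.
- Controls are a DNA-free channel, buffer blanks, free GFP and ideally two preps each.

RAD52 rings bind multivalently, so report apparent KDs, with agreement within about twofold being reassuring. Because RPA and RAD51 bind the C-terminal half, also test those interactions or show cellular rescue.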